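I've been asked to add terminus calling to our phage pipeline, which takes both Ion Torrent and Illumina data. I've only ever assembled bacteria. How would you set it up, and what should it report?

I'd run PhageTerm after assembly, giving it the phage contig and reads at around 100x or more. It infers physical ends from pileups of read starts. Unlike with bacteria, a circular assembly usually represents linear DNA here.

Require library prep as an input, because tagmentation loses the ends and should return "not assessable". Remove adapters, but skip deduplication, normalization and 5' quality trimming, which erase the signal. Run Ion data as single-end, and flag boundaries in homopolymers.

Report end type, coordinates, repeat or overhang length, depth, peak support, a coverage plot and confidence. For Ion data, label repeat boundaries approximate and repeat length a likely minimum, since even sharp, reproducible peaks can sit roughly 75 bases inside a true end (not a fixed offset or limit). Keep "undetermined" distinct from "circularly permuted", since missing peaks don't prove headful packaging. Reorient only confident calls, and suggest Sanger runoff at both ends for doubtful ones or whenever exact coordinates matter. Before release, test on public reads from lambda, T7 and P1.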